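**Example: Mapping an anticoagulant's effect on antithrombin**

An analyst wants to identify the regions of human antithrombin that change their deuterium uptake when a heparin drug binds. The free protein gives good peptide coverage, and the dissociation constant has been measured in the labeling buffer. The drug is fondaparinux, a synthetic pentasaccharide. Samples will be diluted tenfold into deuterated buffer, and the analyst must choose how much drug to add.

Use a conventional ligand excess. Aim for at least 95% occupancy after dilution, which requires free drug at about twenty times the dissociation constant.

Starting at five proteins per chain is a precaution for long heparin, which can gather several proteins, spread protection and spoil coverage. This pentasaccharide accommodates only one antithrombin, so restricting it would simply weaken the signal.

Run the usual free and bound time courses. Since experience with heparin ligands varies among laboratories, confirm in the first deuterated samples that coverage holds and protection is not global.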